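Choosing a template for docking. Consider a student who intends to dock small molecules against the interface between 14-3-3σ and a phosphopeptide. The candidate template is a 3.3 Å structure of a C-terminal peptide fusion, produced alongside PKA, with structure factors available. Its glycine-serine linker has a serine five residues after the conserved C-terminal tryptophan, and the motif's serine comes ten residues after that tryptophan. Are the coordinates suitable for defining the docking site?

The template is suitable only if the density supports its peptide assignment. Sparse structural evidence indicates that an apparently phosphorylated linker serine can enter a neighboring groove backwards. A peptide copied from a familiar complex would then present the wrong surface for docking.

Remove the peptide, recalculate the map and generate symmetry mates. For each groove, follow the tail from the folded domain, counting the tryptophan as zero, to see which residue reaches the phosphate pocket. Allow for grooves that contain only sulfate.

Next, measure from the tryptophan's alpha carbon to that of the bound residue. Position n can reach at most 3.8 × n Å, which gives 19 Å for this linker serine and 38 Å for the motif serine. A separation of 26 Å would exclude that tail's linker serine, whereas 15 Å would permit either residue.

If the density is indistinct, refine both candidates in both orientations under the same protocol and compare omit maps. Dock against a groove where the intended motif runs forwards. If none qualifies, choose another template.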